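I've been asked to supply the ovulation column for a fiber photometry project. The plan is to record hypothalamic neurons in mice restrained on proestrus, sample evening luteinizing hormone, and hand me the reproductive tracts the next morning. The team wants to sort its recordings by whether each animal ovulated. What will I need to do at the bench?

I'll need fine needles and time to open both oviducts end to end. Flat hormone levels and empty ampullae usually mean no oocytes anywhere, but the odd stressed mouse has some lower down, and I'd misfile her recording. That comes from very few mice of one strain under combined stressors, so I must check ours directly. Such oocytes might reflect early release or quicker transport, and their location won't tell me which. I'll give the column three values: ampullary, further down with timing unconfirmed, and none detected after searching both sides completely.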